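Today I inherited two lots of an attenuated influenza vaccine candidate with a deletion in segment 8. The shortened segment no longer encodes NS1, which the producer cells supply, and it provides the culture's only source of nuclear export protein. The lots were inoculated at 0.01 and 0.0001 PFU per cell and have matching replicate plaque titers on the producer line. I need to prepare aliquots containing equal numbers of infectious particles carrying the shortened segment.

Could the smaller inoculum have favored particles without that segment? That becomes a concern when producer cells replace everything a segment contributes to growth. Particles lacking it can then multiply through single infections and inflate the plaque count.

Here, however, segment 8 still supplies nuclear export protein, which is essential and which the cells do not make. A particle without it cannot spread or form a plaque, so my titers already count what I want. I will calculate each aliquot's volume as the desired PFU divided by PFU per milliliter and proceed as usual.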